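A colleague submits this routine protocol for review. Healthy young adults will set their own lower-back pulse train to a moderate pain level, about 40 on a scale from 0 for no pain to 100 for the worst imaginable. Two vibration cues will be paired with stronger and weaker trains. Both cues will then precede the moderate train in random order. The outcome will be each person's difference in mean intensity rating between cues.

Self-adjustment causes difficulty in this type of conditioning when a train set just below threshold must hurt half the time, because about three quarters of test trials end up being called painful. Here the train is meant to hurt, and the outcome is a graded difference with plenty of scale on either side. A modest rise shared by both cues would cancel in the subtraction, whether it came from losing control or from the test context. There is no 50% rate to protect. Run the protocol as written.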